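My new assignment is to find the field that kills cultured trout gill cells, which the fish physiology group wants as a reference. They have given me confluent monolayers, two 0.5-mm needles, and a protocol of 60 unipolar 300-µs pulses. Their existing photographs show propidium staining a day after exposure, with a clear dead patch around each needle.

I need fresh wells. Pulses this long can blanket a thin cathode with bubbles, changing the field unpredictably, while a day of detachment and repopulation can shrink patches and inflate thresholds.

I will fit a 1.2-mm cathode and stain at 2–4 hours. My threshold is the voltage times the simulated field per volt at the thin anode's lesion border, measured perpendicular to the needle pair. Experience elsewhere is mixed, so I will watch for gas and stain separate wells through 24 hours, choosing the largest lesion after resealing.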